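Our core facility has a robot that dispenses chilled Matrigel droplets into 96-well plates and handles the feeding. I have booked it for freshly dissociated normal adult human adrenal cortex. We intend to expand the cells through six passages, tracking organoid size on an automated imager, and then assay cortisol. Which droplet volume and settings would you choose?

Skip the droplets and have the robot dispense cells in matrix-free medium into low-adhesion plates. Adult adrenocortical cells build organoids by aggregating, which gel probably obstructs. In Matrigel they tend to grow adherently, and passaging then loses most of them. Pilot the seeding density for your smaller wells, and aspirate slowly near the surface after the aggregates settle, so that feeding does not remove them. Use the imager to confirm unattached organoids during week one. Move the assay to passage three or earlier, since expansion declines sharply afterwards, and seed extra wells to compensate.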